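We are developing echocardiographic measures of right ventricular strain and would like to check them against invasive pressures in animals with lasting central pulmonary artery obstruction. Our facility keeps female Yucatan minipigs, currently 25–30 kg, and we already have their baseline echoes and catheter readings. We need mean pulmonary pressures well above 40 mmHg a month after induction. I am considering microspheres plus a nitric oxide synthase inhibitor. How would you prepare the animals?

Use 15 cm strands of size 0 silk as your only embolic material, beginning with a small pilot. Microspheres pass into peripheral branches and usually leave pressure below your target. Long strands remain centrally as fibrin-covered plugs, probably by becoming entangled, so you can omit the inhibitor. Resist trimming them for easier handling, as extra short pieces are no dependable replacement.

Have 30 sterile strands ready per procedure, of which you will probably use at least half. Under anesthesia, ventilate on room air and hold carbon dioxide normal to keep pressure readings comparable. Advance a long 6 Fr sheath into the left pulmonary artery. Fit a Y-connector in place of the valve and pass a fine pressure catheter through it. Put a single strand into a 10 mL saline syringe, inject briskly, and check the response before loading another. Allow about an hour.

On that first day, stop once mean pulmonary pressure is over 40 mmHg. A week later, treat the right side until it is over 45, injecting past the early cranial branch so that lobe can accept diverted blood. After another week, return to the left with a cutoff of 50. Always stop early for a fall in cardiac output, mean arterial pressure below 60 mmHg or complete angiographic occlusion. Your ethics application should anticipate some fatal acute right ventricular failure despite these precautions.

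Pair your echoes with catheterization four weeks after the final procedure. A mean around 50 mmHg is the benchmark, but it rests on limited experience in young males, and your breed and sex may respond differently. Verify central plugs on angiograms and at necropsy, and examine the open lobe for thickened arteriolar media. If pressure disappoints, locate the silk before adding anything else. Expect a compensated ventricle at this stage, so your validation will not extend to overt heart failure.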